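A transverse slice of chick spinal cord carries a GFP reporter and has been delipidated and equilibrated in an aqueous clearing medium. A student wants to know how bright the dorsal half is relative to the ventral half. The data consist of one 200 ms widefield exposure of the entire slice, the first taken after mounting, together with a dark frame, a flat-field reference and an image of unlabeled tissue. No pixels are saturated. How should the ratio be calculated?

Begin with what the camera records. After dark subtraction and flat-field correction, a region's mean intensity is I = kGf + B. Here G is its original GFP signal, k is the instrument's sensitivity, B is background, and f is the fraction of fluorescence surviving when the region is recorded.

For dorsal and ventral regions, it follows that

(Id − B) / (Iv − B) = (Gd / Gv) × (fd / fv).

In acquisitions lasting days or involving repeated passes, regions accumulate different amounts of storage fading and bleaching. The last factor then departs from one, which is the reason to add 1% EDTP (Quadrol) to the medium, gel and bath.

Here both halves were captured together in their first brief exposure. They share the same history, so fd / fv is effectively one and the ordinary ratio is correct.

Keep the existing preparation. Correct both tissue images, estimate B from the unlabeled tissue, outline the halves using anatomical landmarks, and divide the background-subtracted dorsal mean by the ventral mean.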